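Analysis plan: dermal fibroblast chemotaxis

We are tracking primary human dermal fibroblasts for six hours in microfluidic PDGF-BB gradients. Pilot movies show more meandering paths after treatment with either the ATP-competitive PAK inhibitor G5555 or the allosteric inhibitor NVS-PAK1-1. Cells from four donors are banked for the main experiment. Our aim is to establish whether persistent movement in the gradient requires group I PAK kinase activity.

Agreement between the drugs will not settle this. Both leave inactive PAK in place, where it appears to act as a scaffold that drives excess PI3K signalling and may swamp the gradient.

Because findings vary between labs, we will first compare each drug with vehicle for phospho-AKT/total AKT, spreading and cortactin rings, scoring at least 100 cells per replicate.

The deciding experiment will compare vehicle, PAK inhibitor, the PI3K inhibitor LY294002 (10 µM) and both, added an hour before tracking, each with and without a gradient. Persistence is net displacement divided by path length over equal durations. Gradient response is persistence with the gradient minus persistence without it.

Provided the response survives LY294002 alone, we will compare each PAK inhibitor's effect with and without LY294002. We will verify that co-treatment suppresses any excess signalling while PAK stays inhibited.

Rescue will mean that the response can run without PAK catalysis when PI3K is inhibited. A remaining deficit against LY294002 alone will support a direct requirement without proving it. Speed and alignment will be analysed separately.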